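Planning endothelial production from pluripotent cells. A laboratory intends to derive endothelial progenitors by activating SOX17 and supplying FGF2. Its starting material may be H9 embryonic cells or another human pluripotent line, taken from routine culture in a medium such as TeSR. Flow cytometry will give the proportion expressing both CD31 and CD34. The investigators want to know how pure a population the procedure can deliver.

An estimate taken straight from TeSR cultures would understate what H9 cells can achieve. Several passages in E8 before induction bring them to approximately 90% CD31+CD34+, a gain missed by optimizing induction alone. If another line shares this sensitivity, it too will benefit. Use E8 for H9, and for other lines that are inexpensive to switch. Where switching is costly, grow a divided culture in both media for about three passages and compare three density-matched inductions on days 5 and 8. Choose E8 unless the usual medium equals it at harvest.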